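Dear colleague,

Whatever clings beside a structure gets credited to it when we measure the two together. Grind up a fungus-farming ant to survey its surface bacteria, and you also collect nearly identical bacteria from its gut. A species can thus be listed as a surface carrier when its surface has none.

Likewise, culturing a crushed lymph node counts bacteria lodged in its capsule and attached vessels as having entered its immune tissue. Only stained sections show where they lie. In both cases the detection is real, but the address is assumed. Now to your plan.

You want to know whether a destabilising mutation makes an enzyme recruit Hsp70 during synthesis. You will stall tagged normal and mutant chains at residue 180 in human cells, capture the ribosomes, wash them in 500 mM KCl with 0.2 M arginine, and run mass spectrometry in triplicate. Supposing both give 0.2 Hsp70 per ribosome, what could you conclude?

You too would be measuring a whole to learn about a part. Your chain is the ant's surface or the node's interior, and the ribosome is the gut or capsule. Any Hsp70 on it inflates apparent chain binding, so you might report equal recruitment when neither purified chain carries any.

Unlike the gut, your competing site may be made during preparation. This wash can remove most 40S subunits, probably leaving the bridge protein eL24 flexible enough for Hsp70 to grasp. So don't read 0.2 as the remnant of a larger chain-bound pool.

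First compare small-subunit with large-subunit protein abundance. Then purify several chain lengths identically, spanning unfolded and folded states, and map Hsp70's contacts by crosslinking mass spectrometry, making sure that the chain gives links to something. If occupancy stays constant and Hsp70 links only to the ribosome, report probable background, and leave the mutation's effect on recruitment undecided.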